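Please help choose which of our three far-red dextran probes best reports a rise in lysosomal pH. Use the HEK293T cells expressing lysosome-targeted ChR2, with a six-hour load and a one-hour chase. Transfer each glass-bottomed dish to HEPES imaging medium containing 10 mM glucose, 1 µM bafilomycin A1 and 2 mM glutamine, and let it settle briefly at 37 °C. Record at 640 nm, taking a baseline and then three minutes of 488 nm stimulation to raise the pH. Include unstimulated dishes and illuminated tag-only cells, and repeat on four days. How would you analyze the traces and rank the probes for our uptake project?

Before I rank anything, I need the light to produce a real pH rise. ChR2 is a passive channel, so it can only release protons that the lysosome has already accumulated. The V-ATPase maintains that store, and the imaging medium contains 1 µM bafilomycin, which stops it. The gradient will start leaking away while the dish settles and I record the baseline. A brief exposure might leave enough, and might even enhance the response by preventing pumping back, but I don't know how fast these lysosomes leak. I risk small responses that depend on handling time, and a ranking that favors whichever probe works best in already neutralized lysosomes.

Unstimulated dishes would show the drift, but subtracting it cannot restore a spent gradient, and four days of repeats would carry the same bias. Would I still get a rise without the drug, though? ChR2 passes other cations as well as protons, so with a working pump the net effect is uncertain. Reasoning stops there, and the answer comes from limited experimental evidence: in HEK293T cells, light tends to lower lysosomal pH unless the pump is blocked. Illuminating a dish without inhibitor would reveal this. With bafilomycin present, as it is here, the pH rises as intended. The short settling period limits how much gradient I lose beforehand, and the unstimulated dishes will show that loss.

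I'll therefore follow the protocol unchanged, giving every dish the same settling time. I'll measure tagged puncta, subtract background and express each trace as fractional change from baseline. Matched illuminated tag-only traces will correct for drug-driven drift and light effects together. I'll rank probes by the corrected change over the final 30 seconds divided by baseline noise, treating days as replicates, and choose the consistent leader, with speed breaking a tie.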